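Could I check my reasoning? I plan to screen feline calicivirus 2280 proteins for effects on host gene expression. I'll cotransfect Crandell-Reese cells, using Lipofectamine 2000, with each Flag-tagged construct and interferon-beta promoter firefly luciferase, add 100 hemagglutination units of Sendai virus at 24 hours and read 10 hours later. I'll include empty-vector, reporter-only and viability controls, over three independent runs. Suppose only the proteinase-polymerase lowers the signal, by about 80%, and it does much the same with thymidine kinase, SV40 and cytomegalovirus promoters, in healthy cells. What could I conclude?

You could conclude that the proteinase-polymerase suppresses expression regardless of promoter, which makes it a strong candidate for a host shutoff protein. A selective interferon antagonist should have largely spared the thymidine kinase, SV40 and cytomegalovirus promoters, yet they fall just as far. The cells are healthy, so it isn't cell loss, and the other constructs show that expressing a Flag-tagged viral protein isn't enough.

All four readouts use luciferase, so could it just be attacking that? It would need a chance affinity for an insect enzyme or its message, most plausibly an accessible cleavage site that destroys most of the activity. But these proteinases are fairly selective, and their relatives in picornaviruses shut down expression by cutting shared transcription and translation factors. That is a much more natural explanation, so I'd keep the general reading.

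What you don't yet know is which step is blocked. I'd go on to measure reporter and endogenous mRNAs alongside puromycin incorporation, and include a catalytically inactive proteinase mutant to see whether cleavage is required.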